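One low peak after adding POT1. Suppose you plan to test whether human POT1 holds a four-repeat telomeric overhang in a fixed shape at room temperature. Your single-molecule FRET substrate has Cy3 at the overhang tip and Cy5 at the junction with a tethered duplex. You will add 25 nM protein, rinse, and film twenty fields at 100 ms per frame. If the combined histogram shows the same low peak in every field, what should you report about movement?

Such a peak arises because POT1-bound four-repeat overhangs spend most of their time at low FRET. Their upward spikes typically last under a second and contribute little to a histogram, although over half the molecules fluctuate.

1. Open a few hundred individual traces from the movies. Look for Cy5 rising as Cy3 falls.

2. If you find fluctuations, compare bare DNA, titrate 1–50 nM POT1 with free protein present, and apply ten-fold excess competitor DNA for 30 minutes. Call the complex mobile if fluctuations ignore concentration and the bound signal persists. Otherwise, they could be binding and unbinding.

3. For larger swings, move Cy5 to 4.5 base pairs inside the duplex, which roughly doubles the largest upward ones in this system. Going to 7.5 gains nothing over the junction. Remeasure the bound baseline.

4. If the original traces are quiet, try that inner site first, though it is not proven to uncover motion the junction misses altogether. Apply the same controls to any swings. If none appear, report no motion detected with these labels at 100 ms.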